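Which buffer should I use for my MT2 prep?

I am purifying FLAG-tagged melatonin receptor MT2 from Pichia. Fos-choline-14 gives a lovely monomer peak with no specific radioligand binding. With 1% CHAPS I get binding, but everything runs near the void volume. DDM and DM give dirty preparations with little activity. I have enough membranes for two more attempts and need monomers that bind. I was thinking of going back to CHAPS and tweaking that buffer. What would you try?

Best answer: Use Fos-choline-14 as your main detergent and add just a little CHAPS. Spiking your 1% CHAPS buffer with Fos-choline-14 will probably leave you with oligomers again, as CHAPS-rich mixtures disperse the receptor poorly.

Prepare 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM ligand, with cholesteryl hemisuccinate at a tenth of the detergent weight. Extract membranes at 2 mg/mL protein with **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v), plus 1 mM PMSF, for five minutes at room temperature. Spin at 100,000 × g for 45 minutes. Run both the FLAG and sizing columns in **0.1% of each detergent**.

Resist tapering off the Fos-choline-14, which should always at least equal CHAPS by weight. It provides the micelles, so CHAPS can protect binding well below its own critical micelle concentration of roughly 0.5%.

These amounts come from MT1 alone, so check binding in your monomer fractions and particle size by negative stain. If you need to adjust, fix Fos-choline-14 and find the lowest CHAPS level that retains binding.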